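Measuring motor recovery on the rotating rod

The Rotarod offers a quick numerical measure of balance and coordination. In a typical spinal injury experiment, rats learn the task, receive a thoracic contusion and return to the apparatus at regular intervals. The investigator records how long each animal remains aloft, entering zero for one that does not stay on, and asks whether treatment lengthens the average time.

Such zeros confuse inability with refusal, inflating variance and diluting group differences. Limited evidence suggests that up to half of trained rats may not try. Before testing, therefore, define an attempt as forepaw grasp with effort to stay on, and fix the analysis. Record attempts blind, separately from latency. Average attempted trials, including genuine zeros. Leave latency blank for rats still refusing after two rested retries and a health check. Report refusals by group and week, and check whether counting them as zeros changes the conclusion. The criterion requires intact forelimbs and is unvalidated, so confirm the coding with a second blinded rater.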